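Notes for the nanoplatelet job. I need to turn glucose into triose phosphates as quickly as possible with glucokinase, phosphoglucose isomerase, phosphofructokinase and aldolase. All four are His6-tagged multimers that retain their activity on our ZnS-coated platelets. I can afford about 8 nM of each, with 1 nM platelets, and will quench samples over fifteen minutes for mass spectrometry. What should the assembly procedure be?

Inactivation on the surface is the obvious fear, but these four tolerate it. That leaves the way the clusters grow, by attachments that form rapidly and seldom come undone. Anything built like that probably preserves a record of what went in when. My pipetting could therefore decide whether each sugar phosphate is released near its next enzyme. A careless choice might cost flux, and I'd wrongly conclude that I need more protein.

Following the pathway during loading can work better than premixing, while going against it can work worse. This hasn't held uniformly across labs, so I'll treat it as a candidate to test.

Platelets and buffer go in first, followed by glucokinase, isomerase, phosphofructokinase and aldolase, gently mixed and 10 minutes apart. I'll also try a quarter of the platelets before each enzyme, spacing every addition by 10 minutes. Portioning can add to the gain on quantum dots, though it isn't established for platelets. With enzyme levels and final incubation held constant, I'll run unshaken triplicates of both, plus premixed and particle-free controls, and keep the fastest.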